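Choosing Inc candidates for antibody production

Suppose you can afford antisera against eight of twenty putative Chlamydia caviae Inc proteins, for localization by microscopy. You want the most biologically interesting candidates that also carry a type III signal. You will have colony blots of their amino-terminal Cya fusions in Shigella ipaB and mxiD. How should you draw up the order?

1. Shortlist candidates with a halo in ipaB alone. That is sufficient evidence of a signal.
2. Before striking anything off, test all halo-negative fusions in broth in both strains. Most will prove to be secreted, so choosing by halos could cost you your best targets.
3. Spin down exponential cultures and blot for Cya in pellets and supernatants, concentrating the latter 25-fold relative to the former. This shows expression and release together.
4. Reprobe each construct's blot. CRP confined to pellets excludes lysis, while IpaD in the ipaB supernatant shows a working apparatus.
5. Repeat any test with failed expression, a failed control or release from mxiD, since it decides nothing.
6. Add candidates when a clear portion of the fusion leaves ipaB only. Discount a trace from a very heavily expressed fusion, as band strength needs to be read against expression.
7. Rank the combined shortlist by biological interest. Order the top eight antisera, and use them to ask whether Chlamydia itself delivers the proteins.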